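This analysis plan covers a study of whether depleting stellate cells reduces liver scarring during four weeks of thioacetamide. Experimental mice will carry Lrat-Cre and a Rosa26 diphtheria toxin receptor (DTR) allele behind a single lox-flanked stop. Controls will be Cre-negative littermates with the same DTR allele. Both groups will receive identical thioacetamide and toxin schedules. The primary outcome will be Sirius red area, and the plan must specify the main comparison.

The Cre-negative littermates are the appropriate reference. A different comparator is worth using when a broad driver removes one of two stops throughout a lineage, as in Alb-Dre/p16-Cre injured liver, where very mild fibrosis arises even without the subset driver. This study has one driver and one stop, so no partly recombined lineage exists in the experimental group alone. Sections will be scored blind and averaged within each mouse. We will compare Cre-positive with Cre-negative mice, adjusting for litter, and report the difference in stained area with its 95% confidence interval.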